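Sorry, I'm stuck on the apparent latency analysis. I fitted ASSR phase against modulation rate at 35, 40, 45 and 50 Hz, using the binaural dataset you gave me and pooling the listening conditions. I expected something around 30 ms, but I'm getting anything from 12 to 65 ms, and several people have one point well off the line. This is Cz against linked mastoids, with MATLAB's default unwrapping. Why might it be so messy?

My first suspect is the pooling. Listening conditions can have different phases and amplitudes, so their mixture needn't fall on a straight line. If any condition has periodic interaural switches, a harmonic of the switch rate can also land on one modulation rate and pull that point away. Refit each condition separately, starting with the diotic or stationary one, and average complex Fourier coefficients across trials before taking the angle.

Next, see which point is off. If it's usually 50 Hz and the recordings were made on 50 Hz mains, suspect line noise or the notch filter, and fit 35 to 45 Hz only. If it varies between people, weak responses are more likely. Keep points that pass an F test or Hotelling's T² test, ideally with an SNR of 10 dB or more, and require at least three. With your spacing, a 60 degree error at either end shifts the latency by 10 ms.

Default unwrapping should be fine, since 30 ms predicts only 54 degrees per step, well short of the 180 degree limit. Just check that the phases are in radians and in frequency order. MATLAB unwraps down columns, so a subjects by rates matrix needs unwrap(phi,[],2). Latency in milliseconds is then -1000*slope/(2*pi), provided the epochs start at the same modulation phase for every rate. Running a simulated 30 ms delay through your script will quickly test the calculation.

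If strong responses still bend away from the line, try a nape or Oz reference if available, because mastoids can pick up postauricular muscle responses. Some curvature is also real, as Cz mixes brainstem and cortical sources with different delays.

If individual fits remain unstable, fit a common slope within the cleanest condition, with a separate intercept for each person, and bootstrap participants for a confidence interval. A group value around 25 to 40 ms would be unremarkable.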